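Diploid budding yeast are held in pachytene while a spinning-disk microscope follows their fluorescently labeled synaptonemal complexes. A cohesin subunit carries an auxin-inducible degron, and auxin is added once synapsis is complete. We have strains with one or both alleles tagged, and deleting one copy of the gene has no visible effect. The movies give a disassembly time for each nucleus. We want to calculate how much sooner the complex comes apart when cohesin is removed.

Begin with how each nucleus builds its structure. A deletion heterozygote uses only normal subunits and keeps them. A tagged heterozygote uses both kinds and loses one kind after assembly.

Let f be the fraction of incorporated complexes that auxin destroys. If complexes mix randomly and an attachment needs all n of its complexes, its chance of surviving is (1 − f)^n. For the deletion heterozygote, f is zero and every attachment survives. For f = 0.5 and n = 2, only a quarter survive. This mechanism is unproven, but it shows why haplosufficiency cannot guarantee protection.

Now let T be the undisturbed disassembly time, D the full advance, and h the share of that advance seen in treated heterozygotes. Comparing the two treated strains gives (T − hD) − (T − D) = (1 − h)D. With cohesin, h can be around one half, so half the effect could disappear. Recovering D requires a baseline in which no target is destroyed, and the design follows from that.

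1. Use the fully tagged strain with auxin as the experimental group, and the same culture with vehicle as its baseline.
2. Treat tagged/+ cells with auxin as a partial-loss group, with their own vehicle control.
3. Test toxicity by giving auxin to untagged cells expressing TIR1.
4. Test dosage in untreated deletion heterozygotes.
5. Confirm normal initial synapsis and agreement among the vehicle, toxicity and dosage controls.
6. Score loss of linear signal in about 30 nuclei per group, compare each group with its baseline by Mann-Whitney test, and repeat in independent cultures. Use survival analysis if some complexes outlast the movie.
7. Repeat with TEV cleavage at two separate positions. A heterozygous effect shared with degradation is unlikely to come from poisonous fragments.

The supporting evidence concerns fly oocyte cohesin, and results elsewhere are mixed, so measure h in your own strains.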